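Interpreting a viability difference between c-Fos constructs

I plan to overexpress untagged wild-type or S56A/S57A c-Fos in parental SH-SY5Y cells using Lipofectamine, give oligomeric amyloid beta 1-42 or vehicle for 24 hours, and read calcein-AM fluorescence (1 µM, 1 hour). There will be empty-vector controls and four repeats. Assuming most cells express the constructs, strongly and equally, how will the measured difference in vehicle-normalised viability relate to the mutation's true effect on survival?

A transfected cell first experiences lipid stress, then begins making c-Fos. The protein turns over quickly, but the plasmid keeps replenishing it through a 24-hour exposure begun a day or so later. Transfection injury is shared between constructs, and each construct's vehicle control accounts for its baseline effect on cell number.

When amyloid arrives, the cell may also induce its own modifiable c-Fos, so a mutant-expressing cell retains some wild-type protein. To erase the difference, that pool would have to rival the introduced protein or saturate the death response alone. With strong, equal expression, it should be a minority competing for the same Jun partners, making substantial masking unlikely. The few untransfected cells dilute the contrast only modestly: roughly, 80% expression would turn a 20-point effect into 16 points.

During the final wash and hour in calcein-AM, a surviving cell cleaves and retains the dye, while a ruptured or detached cell contributes little. An early apoptotic cell may still fluoresce, but that brief interval should change little after a day's exposure.

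The measured difference should therefore track the mutation's true effect on 24-hour survival under overexpression, with the correct direction and approximately the correct size, probably slightly underestimated.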